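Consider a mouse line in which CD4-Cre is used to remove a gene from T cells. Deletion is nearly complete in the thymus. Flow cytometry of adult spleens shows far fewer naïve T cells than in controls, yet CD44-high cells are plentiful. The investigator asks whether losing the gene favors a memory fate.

CD4-Cre leaves rare cells undeleted, and these can expand and become CD44-high when mutants dwindle.

**What should be suspected first?** Undeleted cells may have refilled the compartment, however efficient thymic deletion was.

**How is this tested?** Sort naïve and CD44-high subsets of both CD4 and CD8 cells, then run PCR for floxed and deleted alleles. Test young and aged mice, even with normal CD44-high frequencies.

**What would retention of the gene mean?** Mutants failed to persist or compete. The population would offer no evidence that they become memory cells.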